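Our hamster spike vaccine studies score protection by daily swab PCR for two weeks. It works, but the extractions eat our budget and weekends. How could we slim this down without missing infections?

I'd let nucleocapsid (N) serology catch the infections and cut PCR to two or three early swabs. Assuming this is SARS-CoV-2, a spike-only vaccine won't induce N antibodies, so seroconversion records an infection whichever days the animal shed.

Run an N IgG ELISA on paired sera from before challenge and day 21, or day 14 if your endpoint is fixed. Swab on days 2, 4 and 7, which after a Monday challenge fall on Wednesday, Friday and Monday. That takes you from 14 extractions per animal to three, with no weekend swabbing, though welfare checks continue. Count an animal as infected if it seroconverts or exceeds a preset PCR threshold.

Keep those early swabs, because well-protected animals can have brief infections with little N antibody. Subgenomic RNA testing helps distinguish replication from leftover inoculum in weak day 2 positives.

Before switching, reanalyse your existing data using only those three days and test the banked sera. That shows how many infections you would have missed, particularly among vaccinates.

If you use contact exposure, onset is less predictable, so swab Monday, Wednesday and Friday for both weeks. Pool aliquots by animal and week, at a cost of about 1.6 cycles for three swabs, and keep the originals at -80°C in case you need shedding curves.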